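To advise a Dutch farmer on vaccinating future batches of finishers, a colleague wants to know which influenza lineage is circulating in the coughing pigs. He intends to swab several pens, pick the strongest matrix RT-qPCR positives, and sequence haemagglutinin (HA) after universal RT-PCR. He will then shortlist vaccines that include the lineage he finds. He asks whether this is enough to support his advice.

The advice depends on getting a lineage, and this plan may not supply one. With at least one of the universal HA sets, most influenza-positive swabs from European pigs produce no usable sequence. Strong positives fail too, so choosing the best swabs is no guarantee. Poor primer matching is the likely reason, although the cause has not been settled.

For sequencing, he should use the pan-HA-SIV pool together with its revised cycling. He can expect it to resolve about two in every three of those failures. I would arrange the work as follows.

First, he should test the positives by lineage-specific multiplex RT-qPCR. This can type weak samples as well, but mismatches in its primers or probes make it overlook some viruses. Anything untyped, and any call he wants confirmed, goes on to sequencing.

Second, he should favour swabs with low matrix Cq, since the pool seldom succeeds above 30 and occasionally loses a strong sample.

Third, he should mix the pairs for human-derived H1, avian-derived H1, H3 and 2009 pandemic H1. Each primer goes in at 5 pmol per 25 µL one-step reaction with SuperScript III and Platinum Taq, and positive and no-template controls go alongside.

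Fourth, he should enter a new programme. It begins with 48°C for 30 min and 94°C for 2 min, repeats 94°C for 30 s, 55°C for 30 s and 68°C for 40 s for 45 cycles, and closes with 68°C for 2 min.

Finally, he should sequence the 180–230 bp cleavage-site fragment and compare it with swine references. That identifies the lineage, while a detailed comparison with vaccine strains would need full-length HA. If the multiplex finds two lineages and sequencing finds one, he should retain both, because the pool can miss part of a mixture.

I would approve the sampling, replace the universal reaction with the pool, and draw up the vaccine shortlist from the combined typing results.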